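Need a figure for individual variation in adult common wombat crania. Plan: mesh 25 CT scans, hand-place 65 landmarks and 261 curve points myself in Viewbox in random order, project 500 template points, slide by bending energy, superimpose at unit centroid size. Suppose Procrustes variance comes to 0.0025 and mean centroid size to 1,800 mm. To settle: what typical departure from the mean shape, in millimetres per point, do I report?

I'll start with the conversion, then ask how it could mislead. Procrustes variance is the mean squared distance of specimens from the mean shape, summed over all points. The square root of 0.0025 is 0.05, which at a centroid size of 1,800 mm becomes 90 mm for the whole configuration. There are 65 + 261 + 500 = 826 points, so I divide by the square root of 826, about 28.7, and get 3.1 mm. As a check, 1,800 divided by 28.7 puts the points about 63 mm from the centroid, which is sensible for a wombat cranium.

If that figure proved wrong despite tidy meshes and a random digitising order, I would look at hand placement. Randomising prevents drift from lining up with any group of specimens, but it doesn't remove scatter, and a misplaced landmark also pulls the projected points around it. That error would be counted as individual variation.

How large would it need to be? Independent variances add, and my total is about 9.8 square millimetres per point. For error to equal the biological variation, it would have to be about 2.2 mm across the entire configuration. My rough expectation for one careful operator on skulls this size is 0.5 to 1 mm at hand-placed points. Even if all 826 points inherited that in full, removing it would leave about 3.1 or 3.0 mm. They probably inherit less, since projection holds them on the real bone surface and sliding removes much of the arbitrary placement along it. Redigitising a few crania would quantify the error, but I wouldn't expect it to change the answer.

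I would report about 3.1 mm per point, described as the root-mean-square three-dimensional departure from the mean shape, scaled to mean centroid size. That is 5% in relative terms, and it excludes differences in overall size.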